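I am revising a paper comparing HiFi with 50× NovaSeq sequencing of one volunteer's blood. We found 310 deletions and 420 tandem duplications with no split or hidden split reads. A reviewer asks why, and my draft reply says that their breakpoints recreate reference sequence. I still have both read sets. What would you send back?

Hold that reply, as it is probably wrong for about three quarters of your duplications. Send a two-way table for each variant type, based on accurate, haplotype-specific HiFi consensuses.

For the rows, take all read-sized segments spanning a breakpoint and compute the percentage favoring a reference carrying only that variant over the standard reference. Below 30% supports your explanation, whereas 50% or more contradicts it.

For the columns, count NovaSeq reads matching the consensus perfectly across the breakpoint. Fewer than five at a distinctive junction implicates sequencing quality or coverage there.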